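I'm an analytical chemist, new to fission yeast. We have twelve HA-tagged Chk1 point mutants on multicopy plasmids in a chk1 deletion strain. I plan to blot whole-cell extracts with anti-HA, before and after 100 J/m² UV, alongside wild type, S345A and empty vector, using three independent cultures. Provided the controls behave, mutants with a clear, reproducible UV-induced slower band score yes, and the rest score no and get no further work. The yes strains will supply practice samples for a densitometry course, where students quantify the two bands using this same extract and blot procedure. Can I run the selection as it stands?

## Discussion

The slower Chk1 band reflects damage-induced phosphorylation that depends on serine 345, and 100 J/m² is a reasonable dose to produce it. Wild type, S345A and empty vector should therefore show me the response, its specificity and any antibody background.

My first concern is the plasmid. Copy number varies between cells, and excess Chk1 may remain unphosphorylated, so a responsive mutant could show a faint upper band above a heavy lower one. An unstable mutant might barely appear at all. During extraction, protein could remain in the debris or lose its phosphate, and on the gel a small shift could merge with the main band. All of these would tend to turn a biological yes into a scored no.

Would that matter here? The rejected mutants get no further work, and nobody is concluding that they lack checkpoint function. The purpose is to find strains that give two measurable bands with this very procedure. Whatever the extraction and blot favour during selection, they should also favour in the classroom, so a missed mutant costs only one possible practice sample.

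A false yes would matter more. A constitutively slow species is exposed by the unirradiated lane, a cross-reacting band by empty vector, and a chance result by the three independent cultures. A mutant might shift normally while having a defective checkpoint, but its bands would be just as useful for densitometry. Copy number variation could change the ratio between preparations, yet the students are measuring the sample in front of them, and the requirement for a clear, reproducible band already selects against erratic strains. A general failure to preserve or resolve the shift would show up in wild type.

I am confident that the selection tests the property the course needs. Yes, run it as it stands.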